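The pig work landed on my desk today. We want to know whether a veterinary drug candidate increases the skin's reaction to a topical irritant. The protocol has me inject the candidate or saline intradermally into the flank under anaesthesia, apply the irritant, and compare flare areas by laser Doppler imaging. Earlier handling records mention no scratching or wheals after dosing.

Those records cannot tell me whether perfusion changed. Human forearm skin can flare without itch or wheal, over roughly 3 cm² after 100 µl of saline and twice that with 1 mg furosemide. Even the human findings are mixed, so I must get my own values for pigs and this compound.

I will add candidate and saline sites that receive no irritant, scanning everything at baseline and matched delays. Within each pig, I will subtract their difference from the difference between irritated sites. Only the remainder suggests altered reactivity, and tentatively, since areas need not add.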